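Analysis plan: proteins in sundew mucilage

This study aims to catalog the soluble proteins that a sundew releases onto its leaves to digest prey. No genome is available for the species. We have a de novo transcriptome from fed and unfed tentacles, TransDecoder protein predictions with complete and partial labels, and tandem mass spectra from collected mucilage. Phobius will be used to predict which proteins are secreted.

The conventional approach is to run Phobius once and discard whatever lacks a signal peptide, but this undercounts secreted proteins. A TransDecoder ORF may open upstream of the real initiation codon, displacing the signal peptide far enough inward that it is scored as a transmembrane segment. We will therefore correct starts before filtering.

Initial prediction. All ORFs will be analyzed. A complete label will not be taken as proof of a correct start, and 5′-partial ORFs will be retained because they may hold entire proteins.

Start correction. Proteins with no signal peptide and a helix beginning within about 70 residues will be reexamined. We will locate the closest methionine upstream of the helix, remove all preceding residues and record the change. Proteins with no upstream methionine will be reported as unresolved. Phobius will then be rerun, and a new start will be adopted only when a signal peptide is predicted.

Final filter. Rescued proteins will be flagged and combined with the initial positives. Proteins with remaining helices will be excluded at this stage and no earlier.

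Validation. The procedure's false-positive rate is unknown, and truncation can make real anchors resemble signal peptides. We will check that homologs begin near each new start, that the removed region is not conserved, and that SignalP supports the cleavage site. Spectra will be searched against the untrimmed sequences as well, since peptides from a removed region would argue against that edit. Because the window is untested, we will plot rescue frequency against original helix position and enlarge it if rescues persist at the boundary.

Reporting. The share missed by a single pass will be estimated as the number rescued divided by the sum of rescued proteins and initial positives. The predictions will not cover unassembled signal peptides or secretion that does not use one.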